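A test that can be passed with a fraction of normal activity says little about the remainder. I met this twice in today's reading.

In worm gonads, the lamin mesh lining the nucleus loosens at meiosis, so that detergent washes it out. Mutants missing a few phosphorylation sites wash out normally, yet fail to move lamin into the nuclear interior. Possibly their remaining phosphorylation is enough for the detergent test.

In insects, a mildly weakened bacterium can kill as reliably as its parent, probably because both overwhelm the host. The defect emerges at a dose that a few animals survive. In both cases it takes a more demanding test to expose partial loss.

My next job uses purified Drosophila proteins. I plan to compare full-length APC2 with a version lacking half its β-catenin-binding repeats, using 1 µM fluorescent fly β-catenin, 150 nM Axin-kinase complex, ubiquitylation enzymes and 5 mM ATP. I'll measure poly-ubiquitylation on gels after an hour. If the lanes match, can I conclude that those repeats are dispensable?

My test may be too easy as well. When a reaction gets far without help, a poor helper and a good one finish close together. Plentiful Axin-bound kinase is my overwhelming dose, and the truncation is my partial lamin mutant. Matching lanes could have me dismissing repeats that matter.

With human proteins, AXIN1 and fully active kinases do make APC variants look alike. Partial GSK3 inhibition suppresses the no-APC reaction more, widening stimulation to about sixfold. For flies I can only suspect this, so I'll titrate CHIR-99021 from 0 to 20 µM with and without APC2, looking first around 5 µM and 30 minutes. I want the largest ratio that leaves a measurable baseline and unused substrate. Unless the uninhibited gap is already wide, that dose goes into every comparison tube before I judge the repeats.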